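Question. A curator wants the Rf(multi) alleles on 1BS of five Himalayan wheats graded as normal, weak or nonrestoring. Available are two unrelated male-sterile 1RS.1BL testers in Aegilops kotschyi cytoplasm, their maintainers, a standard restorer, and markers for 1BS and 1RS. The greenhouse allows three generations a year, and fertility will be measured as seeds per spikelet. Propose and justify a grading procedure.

Model answer. A grade is meant to describe an allele, but the measurement is made on a plant in which many other genes also differ. Poor performance in one such combination cannot separate a feeble allele from a sound one whose effect is not showing. Grading these wheats directly from their testcrosses could therefore place normal alleles in either lower class, and users of the collection would pass over useful restorers.

For Rf(multi), seed set can go from almost nothing in the F1 to the usual level in the first backcross. Dosage is no explanation, since both generations have one 1BS. Genetic background is a plausible contributor, but the cause is unknown and replication is sparse. No low grade should be given before backcrossing.

Cross each wheat and the standard onto one tester, and score bagged F1 heads. Pollinate poorly fertile F1s with that tester's maintainer, which preserves the cytoplasm and leaves the candidate as the only source of intact 1BS. Retain offspring positive for both arms, about half of the total.

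Bag and score each plant alongside the sterile tester, wheat-cytoplasm controls and the standard in single dose. The proper benchmark is about 2 seeds per spikelet, since one copy gives only two thirds of full set. Grade alleles that reach it as normal. For those that fall well short, continue backcrossing and use the second tester before assigning a lower grade.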